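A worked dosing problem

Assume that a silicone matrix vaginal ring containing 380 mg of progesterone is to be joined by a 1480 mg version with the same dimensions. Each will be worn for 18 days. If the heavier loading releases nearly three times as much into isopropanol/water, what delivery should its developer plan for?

The tempting answer is triple the delivery, or nearly quadruple if one goes by content. Both overshoot, because during 18 days of wear such rings give up almost the same amount of progesterone at either loading.

The developer should recover a few rings of each kind after equal wear and calculate loading minus remaining drug, checking that neither is nearly spent. Similar answers confirm the plateau. Exposure can then be predicted by reducing each ring's fitted release rates until they reproduce its worn amount. Meanwhile, she should plan for essentially unchanged delivery.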